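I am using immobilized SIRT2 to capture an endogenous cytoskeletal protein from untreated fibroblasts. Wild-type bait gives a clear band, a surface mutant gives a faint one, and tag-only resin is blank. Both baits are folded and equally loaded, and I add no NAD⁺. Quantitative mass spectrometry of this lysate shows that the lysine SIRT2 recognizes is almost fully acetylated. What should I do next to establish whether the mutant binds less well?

The target lysine is almost fully acetylated in the very lysate you used, so your bait has substrate available. Capture can fail when cellular deacylases strip the prey before harvest, which calls for treating the living cells with nicotinamide. That has not happened here, so keep your preparation as it is. Repeat with independent cultures, splitting each lysate among wild-type, mutant and tag-only resins. Quantify unsaturated bands, subtract the tag-only background and divide by input. A consistently lower value for the mutant supports weaker binding.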